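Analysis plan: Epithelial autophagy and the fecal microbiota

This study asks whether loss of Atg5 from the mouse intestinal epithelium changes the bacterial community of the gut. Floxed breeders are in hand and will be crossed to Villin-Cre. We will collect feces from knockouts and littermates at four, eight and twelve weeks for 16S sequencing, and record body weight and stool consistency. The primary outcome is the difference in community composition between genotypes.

A fecal community is shaped by secretions from the entire intestine. Any crypts that escape Cre keep contributing normal mucus and antimicrobial proteins, which may hide the effect of their mutant neighbors. Comparing animals by PCR genotype alone therefore risks a false negative.

Driver selection. This decision matters most, because Villin-Cre lines are not equivalent. At the Lsd1 locus, constitutive Tg(Vil1-cre)20Syr tends to miss a tenth to two-fifths of the lining and yield healthy-looking mice, whereas full deletion by JAX 021504 brings diarrhea and slow growth. We will start with JAX 021504. That rationale rests on one gene, with no side-by-side comparison and mixed results elsewhere, so we will verify deletion of our own allele.

Breeding. We will cross the driver to fl/fl mice and backcross Cre-positive fl/+ offspring to fl/fl, expecting 25% knockouts and 25% Cre-negative fl/fl controls.

Criterion for expansion. Several pilot knockouts will provide duodenal, jejunal, ileal and colonic Swiss rolls for target protein staining, with stromal signal confirming that the stain worked. Escape will equal protein-positive crypts divided by all crypts scored, reported per segment and mouse. In the absence of an established safe threshold, cohort breeding will require values near zero. Recurring patches will trigger a change of driver.

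Follow-up. Weighing will begin by two weeks of age. Escape will be remeasured at termination and reported beside each animal's microbiota profile.

Confirmation. A separately validated adult Villin-CreERT2 group and its controls will receive five daily gavages of 2 mg tamoxifen. Sampling will wait at least four weeks for existing Paneth cells to turn over. This group cannot stand in for lifelong deletion.

Interpretation. If the community is unchanged but positive patches remain, we will conclude only that partial loss had no detectable effect.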